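**When chemogenetic activation also cools the mouse**

When you activate neurons with hM3Dq to study feeding or fuel use, a routine dose of clozapine N-oxide (CNO) can also lower energy expenditure and body temperature. This happens with BDNF neurons of the medial nucleus of the solitary tract, in male mice housed at 22 °C. At 0.03 mg/kg, food intake and respiratory exchange ratio (RER) fall with no detectable overall change in expenditure or temperature. As the dose rises towards 1 mg/kg, RER falls further, and expenditure and temperature fall too. Measuring only intake and RER at one routine dose would miss this general suppression.

**Why suppression complicates the reading**

Higher doses probably drive the targeted neurons harder and push mice towards a torpor-like state, although off-target effects of CNO could contribute. One possibility is that this state itself lowers intake and RER, exaggerating an apparently specific effect. Alternatively, stronger activation may reduce eating and activity first, with expenditure and temperature following.

**Titrating CNO against expenditure and temperature**

Compare saline with 0.03, 0.1, 0.3 and 1 mg/kg intraperitoneal CNO, following expenditure and temperature, especially over the first few hours. Give receptor-negative littermates the same doses. Similar suppression in both groups points to CNO itself, while suppression only in hM3Dq mice points to the targeted neurons.

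Choose an effective dose that spares both measures. With these BDNF neurons, use 0.03 mg/kg, and expect reduced intake and a smaller but still clear RER fall. Effects that persist without suppression do not require it. If they vanish along with it, titration has not separated them. Eating less also lowers RER, so a fall at a sparing dose does not by itself show a direct effect on fuel use.

**Other circuits and conditions**

Activating the connected brainstem GFRAL neurons with 3 mg/kg CNO also briefly lowers expenditure and temperature, but check first whether they have a sparing dose. Don't assume that 0.03 mg/kg carries over to other circuits, expression levels, females, warmer housing or repeated dosing.

**When to keep the routine dose**

A routine dose need not be lowered for this reason if expenditure and temperature stay normal throughout your test. A high dose is also appropriate when cooling or reduced expenditure is itself the subject. Otherwise, base feeding and fuel-use claims on a dose that spares both. If no effective dose does, report those effects together with the suppression.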